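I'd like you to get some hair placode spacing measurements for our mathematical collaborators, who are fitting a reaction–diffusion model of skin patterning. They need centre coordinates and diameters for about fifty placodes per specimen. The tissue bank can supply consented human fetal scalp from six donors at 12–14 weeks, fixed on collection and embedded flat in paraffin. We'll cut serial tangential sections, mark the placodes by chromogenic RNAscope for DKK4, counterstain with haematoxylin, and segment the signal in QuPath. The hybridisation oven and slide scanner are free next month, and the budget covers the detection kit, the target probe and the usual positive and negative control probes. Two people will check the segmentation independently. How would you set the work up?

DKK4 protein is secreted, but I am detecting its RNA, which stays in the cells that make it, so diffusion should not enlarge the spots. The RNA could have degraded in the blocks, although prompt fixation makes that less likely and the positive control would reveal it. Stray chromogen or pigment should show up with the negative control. Neither control shows that the target is there to be found. With the whole map resting on one probe, I need to know whether its transcript is abundant in this species and tissue. DKK4 is plentiful in mouse placodes, yet in native human fetal placodes it is usually undetectable by RNAscope. Nothing in the biology of WNT signalling predicts that; it emerged only when people stained human skin. The evidence is still narrow, but it is enough that I would not stake scarce donor tissue on this probe.

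I will use the same budget to buy EDAR instead, as it is among the markers that transfer well. A few sections stained first will show whether it forms discrete patches over the epidermal thickenings seen with haematoxylin. I will then use next month's slots for the ordered series, aligning the scans so that each placode is counted once. After both independent checks, the collaborators will receive about fifty centres and EDAR domain diameters from one continuous patch per donor.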